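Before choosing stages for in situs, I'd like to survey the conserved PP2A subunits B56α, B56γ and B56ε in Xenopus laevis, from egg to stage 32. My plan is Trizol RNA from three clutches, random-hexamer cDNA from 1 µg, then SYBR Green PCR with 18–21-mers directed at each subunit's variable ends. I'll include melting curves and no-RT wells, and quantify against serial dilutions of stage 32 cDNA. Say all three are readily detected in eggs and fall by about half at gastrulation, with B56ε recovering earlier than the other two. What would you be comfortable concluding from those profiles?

The first question is whether a twofold fall could come from the measurement. Maternal mRNAs change their poly(A) tail lengths considerably, which would distort oligo(dT) priming, but Trizol extraction and random hexamers largely avoid this. Equal RNA input could also mislead if total RNA per embryo doubled by gastrulation. However, the egg's large ribosomal store keeps that total nearly constant through these stages. The modest later increase would slightly understate recovery and would affect all three subunits alike.

The second question is what each primer pair counts. Variable ends distinguish the subunits well, but may favour one splice form or one of the L and S homeologues in X. laevis. A major undetected form with different timing would be needed to alter the overall profile. Nothing here suggests one, and checking the primers against both homeologues and annotated transcripts will define their coverage.

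Finally, the stage 32 dilutions account for each assay's efficiency but put each subunit on its own relative scale. The shapes and timing of the profiles can therefore be compared, although absolute abundance between subunits cannot.

It is reasonable to conclude that all three transcripts are maternally supplied, decline by about half around gastrulation, consistent with maternal RNA turnover, and are then replenished by zygotic transcription, with B56ε accumulating earliest. These whole-embryo profiles do not establish protein levels, location or function. For in situs, suitable choices are an egg or cleavage stage, a gastrula, the stage where B56ε has recovered ahead of the others, and a tailbud stage near 32.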